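Anyone screening bacterial extracts for proteins that bind a signalling molecule would assume that real binders clear the hit threshold. Some fall just short, probably because other proteins raise the background. Retesting only the hits never recovers them: a first filter limits what every later test can find.

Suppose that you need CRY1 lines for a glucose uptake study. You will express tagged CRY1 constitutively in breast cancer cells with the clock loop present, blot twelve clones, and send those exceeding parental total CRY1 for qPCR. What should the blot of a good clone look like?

This plan also lets one score bar the way to confirmation, so true cases that score poorly go unseen. The blot is your hit threshold, and it may reject good clones. Background is not the trouble here, however. CRY1 probably depletes itself by repressing its own gene and its stabilising PER partners.

Evidence is limited, but a good clone can have less total CRY1 than its parent despite tenfold more mRNA. Never require an increase at any stage.

1. Confirm full-length protein by tag blot, keeping faint clones.
2. Plan CRY1 exposures for a signal near or below parental.
3. Measure DBP mRNA in every tag-positive clone, using a non-glycolytic reference gene.
4. Keep clones that reproducibly repress DBP relative to controls.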